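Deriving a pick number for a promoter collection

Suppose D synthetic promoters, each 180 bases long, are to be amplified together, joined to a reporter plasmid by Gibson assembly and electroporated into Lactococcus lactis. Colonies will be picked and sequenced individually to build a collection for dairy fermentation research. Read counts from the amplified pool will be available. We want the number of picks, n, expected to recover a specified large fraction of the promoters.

Begin with how a colony arises. Design i has frequency a_i in the amplicon. It must then be assembled, enter a cell and form a colony. Let w_i summarize its net change in representation, whatever the reason, including chance. Its frequency among colonies is

q_i = a_i w_i / Σ_j a_j w_j.

If a fraction u of picks are correct and unmixed, one pick delivers design i with probability about uq_i. All n picks miss it with probability (1 − uq_i)^n. Expected coverage is therefore

C(n) = (1/D) Σ_i [1 − (1 − uq_i)^n].

Substituting a_i for q_i assumes that every w_i is equal. For roughly 300-base oligos cloned into E. coli by digestion, ligation and heat shock, that assumption fails, for reasons not yet identified. Coverage falls below the amplicon forecast by about ten percentage points to nearly half the pool. The effect is not established for this host and method, so here we measure q_i instead of assuming protection.

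The formula also shows why extra picks disappoint. A design needs about 1/(uq_i) picks to appear once, so a hundredfold depletion demands a hundredfold effort. A design with q_i = 0 never appears.

The procedure follows.

1. Scrape many more than n colonies, saving other plates from that transformation.
2. Sequence their plasmids and the amplicon with minimal further PCR, and downsample to equal depth.
3. Convert counts to frequencies, keeping undetected designs as zeros among all D. The estimates of q_i are approximate, since colony size and plasmid yield also affect reads.
4. Estimate u from a few individually sequenced clones, and calculate C(n) with each set of frequencies.
5. Choose the smallest n at which the colony curve meets the target.

If only the amplicon curve reaches it, two unproven rescues remain. First combine several fresh assemblies and transformations, seeking far more independent transformants than picks, and measure again. If coverage still falls short, resynthesize the depleted promoters as a smaller pool.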